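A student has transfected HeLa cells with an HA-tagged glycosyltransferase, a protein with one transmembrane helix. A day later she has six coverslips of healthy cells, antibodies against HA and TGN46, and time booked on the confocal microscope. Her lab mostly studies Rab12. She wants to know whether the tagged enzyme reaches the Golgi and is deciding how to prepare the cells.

The usual approach is to fix, permeabilize and stain. Its flaw is that fixation retains soluble protein along with membrane-bound protein. At each pixel, roughly:

Signal = membrane protein + cytosolic protein + background.

When the second term is large, it obscures the first. Overexpressed Rab12, which cycles on and off membranes, can therefore look diffuse despite having a Golgi pool, whichever end carries the tag. Detergent cannot release crosslinked protein, so the cytosol has to leave before fixation.

For Rab12, that reasoning leads to washing live cells twice in cold buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate), then opening the plasma membrane with 40 µg/mL digitonin in that buffer for 5 minutes on ice. One wash, 5 minutes in fivefold buffer and another ordinary wash precede fixation. Results vary between labs, so anyone using extraction should check it against unextracted cells.

This enzyme, however, has a transmembrane helix. It enters the ER membrane during synthesis and stays embedded as it travels. The cytosolic term is negligible, so extraction would add handling without improving contrast. The student should fix directly.

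1. Rinse the coverslips gently with PBS, including an untransfected one to establish background.
2. Fix in 4% paraformaldehyde for 15 minutes, then wash with PBS.
3. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
4. Incubate with the HA and TGN46 antibodies, then wash.
5. Apply fluorescent secondary antibodies, wash again and mount.
6. Image both channels, favoring cells with modest expression.

HA staining that follows the TGN46 ribbon supports delivery to the Golgi. A lacy network with a nuclear rim would suggest enzyme still in the ER. She can read either pattern in the ordinary way.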